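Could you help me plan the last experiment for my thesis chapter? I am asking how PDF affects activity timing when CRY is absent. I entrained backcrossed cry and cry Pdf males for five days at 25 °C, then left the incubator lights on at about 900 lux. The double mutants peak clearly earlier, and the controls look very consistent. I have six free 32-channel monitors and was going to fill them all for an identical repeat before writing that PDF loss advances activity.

Spread those monitors across 30, 300 and 1,000 lux, one per genotype at each, keeping entrainment and temperature unchanged. Double-mutant timing depends on brightness, so your advance could become a delay in dim light. Neither consistent controls nor an identical repeat would expose that.

Fit each fly's peak on the second day of constant light, since later rhythms deteriorate. Compare circular means at each intensity, wrapping differences to within twelve hours, and bootstrap flies to test whether the gap changes. Replicate this series, and write "advances" without qualification only if the mutants lead at every level.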